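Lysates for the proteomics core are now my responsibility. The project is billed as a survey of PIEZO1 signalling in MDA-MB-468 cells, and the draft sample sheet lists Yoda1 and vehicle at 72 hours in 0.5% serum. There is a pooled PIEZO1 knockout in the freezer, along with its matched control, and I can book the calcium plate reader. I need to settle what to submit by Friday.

Most people would confirm that the knockout loses its calcium response, then submit only control cells. But in this line, pooled knockout abolishes that response while only partly reversing the later vimentin and E-cadherin changes. Elsewhere slow effects often vanish with PIEZO1; labs' results differ, so I must check each hit.

I'll assign the channel only the change that knockout removes. Before calling anything left off-target, I'd try validated null clones on the most important protein. Friday's sheet will list both populations, treated together with vehicle or the same Yoda1 dose for 72 hours.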